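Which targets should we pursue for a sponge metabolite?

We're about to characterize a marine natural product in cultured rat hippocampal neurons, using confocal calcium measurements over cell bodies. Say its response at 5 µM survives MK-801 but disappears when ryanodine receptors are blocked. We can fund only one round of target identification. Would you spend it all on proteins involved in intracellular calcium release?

Best answer: Keep NMDA receptors on the list for now. In cerebellar granule neurons, that pattern can coexist with considerable NMDA receptor influx. Whether your preparation behaves similarly is unknown, so test it before spending the money.

Repeat the imaging across a concentration range. Wherever MK-801 seems ineffective, measure ⁴⁵Ca accumulation in four groups: vehicle, metabolite, MK-801, and metabolite plus MK-801. Subtract each metabolite-free control from its partner so that changes in resting uptake don't count as block. If MK-801 shrinks the evoked uptake or any somatic response, include NMDA receptor signaling in your target search.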